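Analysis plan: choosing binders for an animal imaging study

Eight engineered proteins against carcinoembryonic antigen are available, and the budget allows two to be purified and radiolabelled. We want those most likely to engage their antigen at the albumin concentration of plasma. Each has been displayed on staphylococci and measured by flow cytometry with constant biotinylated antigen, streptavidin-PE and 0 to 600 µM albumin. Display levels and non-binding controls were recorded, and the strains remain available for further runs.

The natural first move is to subtract the non-binding control and advance whichever proteins keep their starting signal. That rule could fund a partly inhibited candidate. High albumin can increase fluorescence specifically where antigen is bound, so full retention may lie above 100%, with no warning from the negatives.

Selection will therefore await a repeat run that includes, at every albumin level, an unrelated binder of the same antigen. This reference and the display tag must both lack albumin affinity.

We will divide background-corrected PE by display level, compute each protein's fold change from zero albumin, and divide that by the reference's fold change. Candidates remaining near one through 600 µM will be preferred. Declines will be compared with the competition model, occupancy = T/[T + Kt(1 + A/Ka)], where T and A are free antigen and albumin, and Kt and Ka are their dissociation constants.

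The increase rests on sparse evidence, and our adjustment makes the untested assumption of equal proportional enhancement. We will match occupancy where feasible and require a second reference to support the shortlist before radiolabelling begins.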